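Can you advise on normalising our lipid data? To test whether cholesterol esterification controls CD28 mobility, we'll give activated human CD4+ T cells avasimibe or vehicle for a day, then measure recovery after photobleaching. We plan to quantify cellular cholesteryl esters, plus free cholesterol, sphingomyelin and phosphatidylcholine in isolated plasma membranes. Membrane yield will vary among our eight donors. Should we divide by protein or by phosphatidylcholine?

Settle what goes on the list before choosing a denominator. Your panel is built around what the drug is meant to do. A panel like that tends to confirm the expected mechanism, since anything else the drug does falls among molecules that nobody measured.

In these cells, avasimibe suppresses glucosylceramide synthase as well as esterification. Its substrate, ceramide, builds up in the plasma membrane, while its product, measured as hexosylceramide, declines. Sphingomyelin and phosphatidylcholine can't stand in for either. However you normalised, you could end up attributing a mobility change to esters with the rival explanation invisible.

Add those two lipids. For each donor, calculate hexosylceramide/ceramide after drug and divide it by the same ratio after vehicle. Membrane yield cancels, so this needs neither of your denominators. Results consistently under one suggest a slowed synthase, even if ceramide itself doesn't rise. The synthase inhibitor D-PDMP makes a useful benchmark for this ratio, but has too many other effects to explain your photobleaching result.

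For that, add an eliglustat arm, to block the synthase selectively, and a pactimibe arm, to deplete esters equally while sparing it, keeping doses non-toxic. Attribute the mobility change to esterification if it appears with pactimibe, whose sphingolipids should stay at vehicle levels, and not with eliglustat.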